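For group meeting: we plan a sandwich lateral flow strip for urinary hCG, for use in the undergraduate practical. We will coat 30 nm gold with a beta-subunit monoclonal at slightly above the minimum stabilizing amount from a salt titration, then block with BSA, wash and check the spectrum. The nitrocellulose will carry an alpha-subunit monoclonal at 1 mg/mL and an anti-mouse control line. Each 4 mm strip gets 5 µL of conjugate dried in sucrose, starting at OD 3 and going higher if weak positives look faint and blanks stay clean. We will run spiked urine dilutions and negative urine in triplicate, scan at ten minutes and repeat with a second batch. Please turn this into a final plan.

To get a red test line, we need the gold to leave the pad, carry active antibody and meet a capture antibody that can hold the same hCG molecule. The salt titration, BSA block and spectrum cover aggregation, while sucrose should allow release, which the control line will confirm. That line cannot tell us whether the two monoclonals bind together, but they target different subunits, so interference seems unlikely with intact hCG. Our first spiked strips test this directly, and a separate pairing experiment would save little.

Could we be short of gold? Five microlitres at OD 3 is a few billion particles, which is modest but plausible for a 4 mm strip. Faint weak positives are a fair possibility, and we already have a rule for raising the loading while watching the blanks. Capture antibody at 1 mg/mL is unlikely to be limiting.

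The alpha subunit is shared with LH, FSH and TSH, but a signal also requires the beta antibody to bind, and ordinary urinary levels should not fill the capture line. Very high hCG could weaken the signal by saturating both antibodies, and the beta core fragment in pregnancy urine could compete for the conjugate. Neither is much of a risk when we choose the doses and spike them into negative urine. That same urine will reveal background sticking, while the fixed reading time and second batch address reproducibility well enough for a practical.

We will go ahead as written. We prepare and check the conjugate, stripe both lines and dry 5 µL per strip at OD 3, then run the spiked dilutions and negatives in triplicate and scan at ten minutes. We raise the OD only if weak positives are faint and blanks stay clean, and adopt that loading for the class once the second batch agrees.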